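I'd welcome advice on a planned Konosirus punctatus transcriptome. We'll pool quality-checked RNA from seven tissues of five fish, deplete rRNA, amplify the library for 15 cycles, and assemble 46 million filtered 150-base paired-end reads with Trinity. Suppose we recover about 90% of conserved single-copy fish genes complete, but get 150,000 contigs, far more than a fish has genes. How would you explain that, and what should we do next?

Let's start with what we are counting. A fish has roughly 20,000 to 30,000 protein-coding genes, but Trinity reports transcript sequences. Seven tissues contribute different splice forms, five fish contribute up to ten haplotypes per locus, and weakly expressed transcripts break into pieces. Because we deplete rRNA, we also retain noncoding RNA and unspliced precursors. Two or three contigs per expressed gene, plus tens of thousands of noncoding and intronic fragments, readily gets us to 150,000.

Could the assembly instead be badly fragmented, perhaps because 15 cycles amplified a library of low complexity? If that were the main cause, many conserved genes would be partial or missing. Recovering 90% complete argues strongly against it, although rare transcripts will still be patchy.

We might also wonder about genomic DNA or parasite sequences, since the completeness score would not reveal them. They would need to supply tens of thousands of contigs to change our explanation, and nothing here suggests that, because ordinary transcript diversity already accounts for the number.

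So we would read this as a normal, usefully complete assembly with several contigs per gene. Next we should map the reads back, run a routine taxonomic screen, and collapse near-identical sequences with CD-HIT-EST at about 95% identity or group them with Corset. We then predict coding regions with TransDecoder, annotate them, and choose one representative per gene. On rechecking completeness, we should see duplication fall while the total stays near 90%. We keep the full assembly for isoform and noncoding work.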